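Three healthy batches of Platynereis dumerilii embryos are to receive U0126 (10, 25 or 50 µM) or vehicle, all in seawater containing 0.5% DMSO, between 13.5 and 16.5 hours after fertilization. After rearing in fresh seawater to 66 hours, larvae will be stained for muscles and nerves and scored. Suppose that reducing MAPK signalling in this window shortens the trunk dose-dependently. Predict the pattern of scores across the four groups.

The exposure falls during gastrulation, when cells are moving into the positions from which the trunk will form, and every embryo spends those three hours in 0.5% DMSO. It is natural to ask whether the solvent could produce malformed larvae by itself.

To obscure the result, it would have to damage so many embryos that further shortening could not be seen. That is unlikely, since 0.5% is within the range routinely used for marine embryos, and the exposure is brief and followed by about two days in fresh seawater. The concentration is also identical in all four groups. Any small solvent effect would add a common background, visible in the vehicle group, and could not create a trend that follows the U0126 dose. The solvent therefore does not change the prediction.

The scores should worsen in order from vehicle through 10 and 25 to 50 µM. At 66 hours, the great majority of vehicle larvae should be normal, with an elongated trunk, three chaeta-bearing segments, orderly longitudinal and parapodial muscles, and a well-formed ventral nerve cord. A few abnormal larvae are expected even in healthy batches.

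At 10 µM, more larvae should have shortened trunks, with the mildest defects of the treated groups. At 25 µM, the normal fraction should fall further and the shortening should be more pronounced. The 50 µM group should have the fewest normal larvae and the most severely shortened ones. In affected larvae, the trunk muscles and nerve cord should look correspondingly compressed, and may be disorganised in the worst cases.

The exact percentages cannot be predicted and will vary somewhat between batches, but all three should show the same shift from normal towards severe scores as the inhibitor concentration rises.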